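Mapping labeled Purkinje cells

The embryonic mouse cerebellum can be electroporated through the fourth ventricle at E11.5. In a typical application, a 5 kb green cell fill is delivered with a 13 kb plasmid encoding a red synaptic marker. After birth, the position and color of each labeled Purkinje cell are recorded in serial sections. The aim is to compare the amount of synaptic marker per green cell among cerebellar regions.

The two plasmids should be matched in mobility before regions are compared. Small, supercoiled DNA appears to move farther through a progenitor zone than large or relaxed DNA. In the cerebral cortex, this biases the larger plasmid toward later-born, superficial neurons, while the smaller also labels earlier-born, deeper ones, contrary to what dilution predicts.

Purkinje cells form a monolayer, so their labels separate by territory. Cells carrying only the faster plasmid concentrate in the posterior vermis, where the progenitor zone is thicker. Averaging red signal over green cells could therefore suggest a regional shortage of synapses where the marker was simply never delivered.

Enlarge the green plasmid to about 13 kb, and run both preparations uncut to verify comparable supercoiling. Mix them at equal molarity, using no more than about 4 µg/µL in total. Adjusting molarity alone leaves the bias intact. Retain unequal lengths only if the aim is to mark different populations.

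Because penetration has only been inferred, map the double-labeled fraction by region within each pilot animal, using a size-matched pair of plain reporters.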